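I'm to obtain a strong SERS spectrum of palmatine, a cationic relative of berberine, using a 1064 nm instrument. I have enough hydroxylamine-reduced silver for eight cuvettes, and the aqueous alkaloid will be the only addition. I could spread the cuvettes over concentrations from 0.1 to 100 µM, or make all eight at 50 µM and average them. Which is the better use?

Fluorescence is the familiar fear with these alkaloids, but 1064 nm lies far from their absorption. What bothers me more is staking everything on one forceful condition for a step that has to build something. Yields often turn downward as the drive increases. In yeast, two strong DNA nicks can expand a gene array less than a strong and a moderate one, possibly because coincident breaks hamper repair.

Palmatine would be both my analyte and the agent that assembles the enhancing clusters. At 50 µM I might average eight weak spectra and decide that it scatters poorly.

My grounds are that berberine, alone in this colloid, peaks sharply near 1 µM, gives several times less at 10-100 µM and is undetectable at 0.1 µM. Charge reversal may explain the decline. For palmatine this is only a suspicion, and any optimum could lie elsewhere.

So I'll spread the cuvettes. Four will go to 0.1, 1, 10 and 100 µM, and four to refining around the winner, comparing one resolved band at equal times after mixing. I won't choose by monolayer calculation or by whether aggregates appear, since neither finds berberine's peak. I'll record extinction as well: if palmatine behaves similarly, the strongest aggregate band, near 700 nm, should accompany the best spectrum.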